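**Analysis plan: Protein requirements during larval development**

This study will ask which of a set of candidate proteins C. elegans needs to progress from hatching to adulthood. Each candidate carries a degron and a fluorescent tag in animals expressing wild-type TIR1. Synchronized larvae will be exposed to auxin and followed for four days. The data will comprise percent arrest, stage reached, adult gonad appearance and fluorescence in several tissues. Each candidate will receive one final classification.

Every strain, including the TIR1-only parent, will be tested separately on 4 mM IAA and 4 mM K-NAA, against matched ethanol and plain medium respectively. A single auxin is insufficient because the two can disagree as sharply as arrest versus none, and fluorescence loss does not identify the stronger one. The frequency of disagreement is unknown, so both outcomes will be reported without pooling.

Reproducible arrest under either treatment, with healthy controls, will be classified as "required." The label "no requirement detected" will demand normal development and verified depletion under both. Other negatives will be inconclusive.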